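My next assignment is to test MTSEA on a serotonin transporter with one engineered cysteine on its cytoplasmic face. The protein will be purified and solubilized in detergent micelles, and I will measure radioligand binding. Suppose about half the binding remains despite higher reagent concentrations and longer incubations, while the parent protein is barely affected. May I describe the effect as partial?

Residual binding comes from protein that either escaped modification or still binds afterward. In poorly permeabilized cells, membranes shelter some transporters from MTSEA, so I would check the detergent dose before interpreting a plateau. My protein is solubilized, however, and no membrane separates the reagent from its cytoplasmic face. A digitonin titration would have no barrier to remove. I will subtract nonspecific binding, normalize to untreated protein, and keep the parent comparison. If the plateau holds across concentration and time as supposed, I will report partial inhibition under these assay conditions.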